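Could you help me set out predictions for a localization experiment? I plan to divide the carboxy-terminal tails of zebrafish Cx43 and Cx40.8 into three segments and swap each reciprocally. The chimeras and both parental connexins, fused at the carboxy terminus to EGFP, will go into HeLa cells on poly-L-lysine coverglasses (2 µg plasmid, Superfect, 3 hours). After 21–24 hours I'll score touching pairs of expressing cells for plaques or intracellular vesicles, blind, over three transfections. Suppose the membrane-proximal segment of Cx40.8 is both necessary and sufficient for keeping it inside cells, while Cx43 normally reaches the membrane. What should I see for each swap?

Let's follow the green signal from plasmid to score. We transfect, and each cell makes a connexin with EGFP on its end. That protein enters the ER, assembles into hexamers, passes through the Golgi and either stays inside or reaches the surface and docks with a neighbour. HeLa cells have little endogenous connexin to escort it, and by scoring pairs in which both cells express, we give each construct a docking partner.

Could the tag divert it? Carboxy-terminal EGFP can mask the site that binds ZO-1, but for Cx43 this mainly changes plaque size, and tagged Cx43 still forms plaques readily. To mislead us, the tag would have to override a signal at the far end of the tail or create retention in only some constructs. That is unlikely, and since everything carries the same tag, the two parents will show whether the difference survives tagging.

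Next, some protein will be in transit, and some will be taken back from plaques for degradation, so even Cx43 gives vesicles. Heavy overexpression can also leave protein in the ER. This would have to abolish plaques to hide our contrast, which is unlikely in moderately bright cells. We should therefore count a pair with a plaque as positive even when it also has vesicles.

So we expect localization to follow the membrane-proximal segment. Parental Cx43 forms plaques, and parental Cx40.8 stays intracellular. Cx43 carrying the proximal segment of Cx40.8 stays inside, with few or no plaques, which shows sufficiency. Cx40.8 carrying the proximal segment of Cx43 gains plaques, which shows necessity. Cx43 with either the middle or the distal segment of Cx40.8 still forms plaques, while Cx40.8 with either the middle or the distal segment of Cx43 remains intracellular.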